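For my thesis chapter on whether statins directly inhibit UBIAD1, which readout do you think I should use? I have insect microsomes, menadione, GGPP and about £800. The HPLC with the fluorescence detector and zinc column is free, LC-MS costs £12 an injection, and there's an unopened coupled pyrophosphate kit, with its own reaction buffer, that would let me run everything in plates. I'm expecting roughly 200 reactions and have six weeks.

Use the fluorescence HPLC. It measures MK-4 directly and sensitively, and 200 runs at 20 minutes take about 70 hours. LC-MS would cost £2,400, and microsomal phosphatases and low turnover make the pyrophosphate kit unreliable.

1. Spend week one establishing linear conditions, with fresh DTT and GGPP near its apparent Km so that competition shows. Start without added magnesium (the kit buffer probably contains it), as it can suppress microsomal MK-4 formation. Preparations differ, so titrate it from zero and check the pH optimum. Use vitamin K1 as internal standard, with excitation around 245 nm and emission at 430 nm.
2. Run statin curves from about 0.1 to 100 µM at constant DMSO, recording whether each is the lactone or acid.
3. Add the top dose to already stopped reactions to exclude interference with detection.
4. Spend about £240 confirming 20 key samples by LC-MS, leaving the rest for statins, standards and spare zinc.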